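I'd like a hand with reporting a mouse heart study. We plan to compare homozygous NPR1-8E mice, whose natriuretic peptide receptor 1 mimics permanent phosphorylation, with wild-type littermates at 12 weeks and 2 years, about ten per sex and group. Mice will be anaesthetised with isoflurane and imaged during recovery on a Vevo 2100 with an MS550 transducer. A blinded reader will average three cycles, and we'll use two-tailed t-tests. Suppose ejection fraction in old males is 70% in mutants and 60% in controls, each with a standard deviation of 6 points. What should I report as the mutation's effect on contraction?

Consider what the mouse's heart experiences. Isoflurane slows it, dilates its vessels and mildly depresses contraction. As the gas clears over minutes, sympathetic drive returns, and rate and ejection fraction rise. Your three cycles sample that transition.

Random differences in timing are already included in your 6-point standard deviation. To create a 10-point gap, mutants would need to be consistently more awake, probably by something like 100 beats per minute as a rough estimate. Littermates handled alike have no strong reason to differ that much, since isoflurane leaves by exhalation and this receptor has no obvious major role in arousal. Tabulating heart rates from the recordings would expose such a gap.

The mutant ventricle may also eject against a lower pressure, because this receptor promotes vasodilation and salt excretion. That could contribute several points, but it would be a real effect of the mutation, limiting only claims about intrinsic muscle contractility.

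Report that two-year-old mutant males had an ejection fraction 10 percentage points higher than controls, 70% versus 60%, measured during isoflurane recovery. With ten per group, the 95% confidence interval is about 4 to 16 points, with t(18) = 3.7 and p ≈ 0.002. Describe this as greater left ventricular systolic function in old males.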